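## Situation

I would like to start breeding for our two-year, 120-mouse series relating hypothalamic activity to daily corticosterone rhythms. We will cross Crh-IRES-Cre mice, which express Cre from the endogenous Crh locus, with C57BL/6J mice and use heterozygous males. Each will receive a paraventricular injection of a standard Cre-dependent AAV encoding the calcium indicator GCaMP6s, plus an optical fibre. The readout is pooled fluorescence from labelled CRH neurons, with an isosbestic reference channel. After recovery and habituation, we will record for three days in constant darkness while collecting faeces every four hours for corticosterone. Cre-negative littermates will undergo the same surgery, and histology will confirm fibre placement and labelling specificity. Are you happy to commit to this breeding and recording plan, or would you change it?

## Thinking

The plan depends most on these mice having an ordinary corticosterone rhythm once their CRH neurons carry both Cre and a calcium indicator. Suppose they do not. The inserted cassette could reduce output from that Crh allele, or sustained GCaMP expression could buffer calcium and weaken secretion. You might then obtain convincing fluorescence from an altered hormonal axis.

How well does that account hold up? An IRES insertion is designed to preserve the coding sequence, your heterozygotes retain an untouched allele, and glucocorticoid feedback should tend to compensate for a modest deficit. From what I know of this particular line, it also labels paraventricular CRH neurons faithfully and supports broadly normal stress responses. More usefully, your Cre-negative littermates have the same surgery without either the allele or appreciable indicator expression. A substantial effect of either should appear as a difference in their faecal rhythms, so that risk already has its control.

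Could the optical rhythm itself be spurious? Cre dependence means that the indicator is driven by the viral promoter after recombination, so it will not simply follow daily Crh transcription. Bleaching and movement could distort a long recording, but the reference channel helps with both, and three cycles help separate recurrence from drift. Pooling would hide differences between cells, although population activity is the relevant quantity for a hormone released into a shared portal circulation.

That leaves the hormone measurement. Faecal output lags and smooths the plasma signal by several hours, which would defeat a study of individual pulses. You are asking about daily rhythms, for which six samples per cycle are adequate, and repeated bleeding would disturb the very neurons you are recording. Collection could still rouse the animals, but they are habituated, and a disturbance every four hours is unlikely to manufacture a twenty-four-hour rhythm.

I am fairly confident that the straightforward account is the stronger one, and none of these possibilities justifies a different line or design. Yes, I would commit to the plan as written and start breeding.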